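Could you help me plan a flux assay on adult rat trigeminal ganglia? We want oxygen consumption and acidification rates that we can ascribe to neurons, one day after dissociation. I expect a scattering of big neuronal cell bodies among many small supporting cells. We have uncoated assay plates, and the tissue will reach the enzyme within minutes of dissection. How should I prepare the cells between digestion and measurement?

With so short a transfer, the common fear of tissue deteriorating before digestion needn't detain us.

I'd build the plan around the mismatch in your cells' sizes. A sensor adds up activity without regard to how many bodies produce it, so a mixture can look like one population under the microscope and behave like another in the assay. Your supporting cells may matter much less than they appear to, and removing them could cost you large neurons for little gain. Overnight dorsal root ganglion cultures with only 10% neurons can give mostly neuronal signals for both rates, probably for this reason. That evidence is modest, and for trigeminal cells it is only a lead.

Test the mixture first. Clear myelin through 15% albumin and plate directly in medium with 10% serum and cytosine arabinoside. Soon afterwards, rinse sister wells repeatedly, which should remove neurons and spare the more adherent cells. Assay both sets together next day, and verify the separation with NeuN and DAPI. Subtract background, adjust the rinsed wells' rates for any loss of supporting cells, and compare each with its mixed-well rate. Enrich only if that contribution could plausibly explain the effects you want to study.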